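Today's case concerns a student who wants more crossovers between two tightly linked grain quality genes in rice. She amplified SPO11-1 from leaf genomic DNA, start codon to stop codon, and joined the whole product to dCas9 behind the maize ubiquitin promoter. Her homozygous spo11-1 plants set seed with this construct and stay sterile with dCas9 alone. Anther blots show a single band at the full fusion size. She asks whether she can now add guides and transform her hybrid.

When would we stop her? We would do so if she had copied SPO11-1 from cDNA. In rice, a cDNA fusion under this promoter can be perfectly in frame yet fail to restore fertility, so you should not expect it to stimulate crossovers. The reason is unsettled. But look at her template. Genomic DNA brings the introns along, and her mutants are fertile with an intact fusion. She has nothing to rebuild and should go ahead.

First, she adds the guides and generates many hybrid events, because plants in which everything works are rare.

Second, she measures full-length protein, each guide separately, and binding at the target by ChIP-qPCR. She keeps the events that do well on all three.

Third, she counts recombinants. If she uses digital PCR on sorted pollen nuclei, she runs her line, a wild-type hybrid and a mixture of the two parents' pollen together. That mixture contains no real recombinants, so it reveals false calls, which can be as common as true ones. She chooses probes that separate alleles cleanly, loads 1,000–2,000 nuclei per 26,000-partition well, and expects to genotype about a fifth.

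Fourth, she divides recombinants by genotyped nuclei in each sample and calculates (test − mixture)/(control − mixture). She reports the raw ratio too, and carries the uncertainty from all three counts into the corrected one.

Finally, she retests offspring that are still heterozygous across the region, including siblings with the fusion but no guides, and verifies the baseline in F2 plants at two meioses per plant.

Will she get her extra crossovers? Perhaps she will. The evidence for stimulation is thin and laboratories have had mixed results, so that last step is how she, or you, would check it at a new locus. Her construct, though, is ready to use.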